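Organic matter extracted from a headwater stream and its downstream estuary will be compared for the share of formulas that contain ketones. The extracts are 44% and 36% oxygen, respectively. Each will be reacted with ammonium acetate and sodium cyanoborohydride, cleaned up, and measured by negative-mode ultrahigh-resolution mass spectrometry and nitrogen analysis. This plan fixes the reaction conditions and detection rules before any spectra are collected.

Dose will be optimized separately for each extract before sites are compared. A shared large excess would not guarantee complete reaction, because overdosing can cut nitrogen-containing signal by around half and make a sample appear ketone-poor. Support for this effect is limited, and the optimum may vary between materials.

Using milligrams × oxygen fraction / 16, each 2 mg portion contains 0.055 mmol of oxygen for the stream or 0.045 mmol for the estuary. Replicates will receive 0/0, 2/0.4, 10/2 or 50/10 equivalents of ammonium acetate/cyanoborohydride. We will select the dose that maximizes both nitrogen-containing signal and extracted nitrogen, extending the series if an outermost dose wins.

All reactions will last 48 hours. If greater conversion is needed, both sites will be rerun for 168 hours at their selected doses, with the added carbon loss reported.

Products must show gains of 1.0316 Da per ketone and product-to-precursor ratios exceeding the control ratio times a threshold. That threshold will keep control-versus-control detections below 1% of treated-versus-control detections. Shares will be approximate lower bounds, assuming aldehydes are scarce.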